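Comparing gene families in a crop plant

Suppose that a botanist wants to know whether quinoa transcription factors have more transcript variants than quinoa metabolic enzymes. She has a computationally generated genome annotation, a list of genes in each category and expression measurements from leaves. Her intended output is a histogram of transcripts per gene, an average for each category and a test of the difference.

An annotation records only the transcripts that its pipeline kept, and a pipeline may keep a limited number per gene. In Ensembl's Atlantic salmon annotation (release 112), for instance, counts go no higher than ten. A technical cap is suspected there but unconfirmed, and every species and release needs its own inspection.

Under a cap, the largest value means "at least this many". An ordinary average falls short by the fraction of genes at the cap multiplied by their average number of omitted transcripts. The richer category generally loses more, making the categories look too alike.

The botanist should therefore begin by counting distinct transcripts for every gene in the unfiltered annotation and tabulating every value. The decisive step is reading the tail. A smooth decline to a few scattered high counts calls for no exclusion. A sudden end at a low or round number suggests a cap, particularly if genes accumulate there. Long reads or an independent annotation, where available, can show whether those genes exceed it.

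If there is a ceiling, she ends the histogram at that value and marks the final bin as possibly containing higher counts. She reports the fraction of each category in that bin, then removes those genes from every group, including any background, before averaging. These averages apply only below the ceiling. Removal discards ambiguous values, but it lowers the means further and has not been shown to reduce bias. The genes remain in her expression analyses.

Any background must pass the same filters as the genes of interest. Had she selected genes for differential transcript usage, it would need at least two isoforms per gene.

Finally, she runs a permutation Wilcoxon test, shuffling category labels among similarly expressed genes, first without ceiling genes and then with them tied highest. If the conclusions disagree, she reports that the answer rests on uncertain counts. Neither version establishes how many isoforms the plant really makes.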